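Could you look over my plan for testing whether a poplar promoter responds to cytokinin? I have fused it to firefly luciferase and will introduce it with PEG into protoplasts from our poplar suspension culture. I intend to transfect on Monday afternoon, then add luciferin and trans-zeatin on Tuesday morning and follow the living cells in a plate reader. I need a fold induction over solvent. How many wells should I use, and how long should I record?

Move the transfection to Monday morning and record that same day. The plasmid is expressed without hormone, so by Tuesday the accumulated luciferase could conceal most of the response. Fold induction is 1 + S/B, where S is the hormone-dependent signal and B is the background. A large B pushes it toward one, and normalizing to baseline cannot bring it back.

Keep the washed cells at about 25°C for 6 hours. Divide each transfection into at least four solvent and four hormone wells, add D-luciferin to 200 µM, and read every 5 minutes for an hour. Confirm that the two sets agree. At hour 7, add trans-zeatin to 1 µM, or solvent, and immediately resume reading for up to 10 hours. Integrate the curves after treatment, and report both the ratio and the difference of the treated and solvent areas.

This schedule comes from one Arabidopsis culture, and the explanation is inferred. For poplar, first try rests of 4, 6 and 8 hours alongside overnight, and keep whichever best separates hormone from solvent relative to replicate noise.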